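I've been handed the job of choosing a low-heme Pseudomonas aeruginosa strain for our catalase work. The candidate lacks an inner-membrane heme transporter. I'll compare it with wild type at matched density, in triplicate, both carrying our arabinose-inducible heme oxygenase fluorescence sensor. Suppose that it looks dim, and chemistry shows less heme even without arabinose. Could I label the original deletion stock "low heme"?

I'd be describing unprobed cells using only probed ones. A probe that acts on living material can reset the starting point of every group. The actin marker Lifeact does this in a yeast shape mutant, partly correcting it before any treatment, probably through altered actin dynamics.

My oxygenase degrades heme, and leaky expression might disturb the genotypes unequally. I could hand over a heme-rich stock with the opposite label.

So no: leaving out arabinose doesn't remove the sensor, and a deficit confirmed this way can reverse in its absence. I'll grow both plasmid-free parents alongside, and measure heme per biomass by pyridine hemochrome and by porphyrin fluorescence, subtracting an unheated blank. The stock gets its label only if both assays show a deficit.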